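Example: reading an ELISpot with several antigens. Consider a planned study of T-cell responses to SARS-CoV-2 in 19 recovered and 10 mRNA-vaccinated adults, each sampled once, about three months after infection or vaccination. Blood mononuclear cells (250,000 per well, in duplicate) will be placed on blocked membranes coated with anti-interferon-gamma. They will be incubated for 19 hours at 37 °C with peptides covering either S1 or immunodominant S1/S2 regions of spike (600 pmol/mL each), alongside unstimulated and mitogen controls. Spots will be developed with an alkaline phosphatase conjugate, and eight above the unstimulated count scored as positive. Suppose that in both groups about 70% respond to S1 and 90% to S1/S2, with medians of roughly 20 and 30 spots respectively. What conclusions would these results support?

Your unstimulated and mitogen wells show that background is low and the cells can respond, but they can't show what originally primed those cells. If the interpretation were wrong despite good controls, the obvious candidate would be memory from common-cold coronaviruses, especially as there is no unexposed group.

To overturn the main finding, that memory would have to supply most of your signal. Your medians correspond to roughly 80 and 120 spots per million cells, against a threshold of 32 per million. Cross-reactive spike responses are usually weak or undetectable in an overnight assay without prior expansion, and they favour the conserved S2 region. S1 is much less conserved, yet 70% respond to it, and everyone has a known recent exposure. Cross-reactivity could add a few spots or tip a borderline donor, particularly with S1/S2, but it is unlikely to explain the pattern.

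The controls also can't tell you whether the two pools offer comparable sets of epitopes. They cover different sequences, and one is selected for immunodominance, so a modest advantage for S1/S2 is unsurprising. This doesn't undermine either response, although the ten-spot difference can't be read as a measure of S2 reactivity. The peptide dose, roughly 1 µg/mL each for typical 15-mers, and the 19-hour incubation are both conventional.

You could conclude that most recovered and vaccinated adults in this study have circulating spike-reactive, interferon-gamma-producing T cells at about three months, with broadly similar responses in the two groups, and that the S1/S2 pool appears to detect somewhat more responders. With 19 and 10 people, similar results don't establish equivalence, and a single sample doesn't measure decay or protection. Within those limits, the straightforward reading holds: both infection and vaccination leave detectable T-cell memory to spike in most people.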